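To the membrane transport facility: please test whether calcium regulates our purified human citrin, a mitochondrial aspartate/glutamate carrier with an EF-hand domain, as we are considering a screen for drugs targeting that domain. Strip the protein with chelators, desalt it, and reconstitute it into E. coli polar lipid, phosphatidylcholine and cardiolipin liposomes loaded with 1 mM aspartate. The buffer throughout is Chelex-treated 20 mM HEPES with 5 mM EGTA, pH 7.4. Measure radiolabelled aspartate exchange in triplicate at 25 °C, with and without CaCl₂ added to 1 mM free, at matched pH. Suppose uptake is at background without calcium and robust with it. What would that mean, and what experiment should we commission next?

The comparison changes more than EF-hand occupancy. Reaching 1 mM free calcium against 5 mM EGTA takes about 6 mM CaCl₂, added to a buffer with no magnesium and little salt beyond the counterions from pH adjustment. One arm therefore has millimolar divalent cation and the other essentially none, at a concentration far above the roughly micromolar range of cytosolic signalling.

Several explanations can be set aside. Calcium binding to EGTA releases protons, but pH is matched. Irreversible damage from stripping cannot explain the difference, because the same preparation works with calcium. Calcium-induced leakage would tend to release the internal aspartate and reduce accumulation. Aggregation could alter vesicle recovery, but would hardly turn background into robust uptake.

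Membrane electrostatics is harder to dismiss. Cardiolipin and the phosphatidylglycerol in E. coli lipid make the surface negative, and at low ionic strength that surface repels anionic aspartate. Millimolar calcium screens and binds these headgroups, raising the local substrate concentration and changing the lipid environment of the carrier. Transport could thus rise sharply with no contribution from the EF-hands. Triplicates would reproduce that effect faithfully, and a screen would then pursue the wrong domain.

The two readings make different predictions. EF-hand regulation should appear at low calcium, persist when salt and magnesium already screen the membrane, and disappear when the binding site is disabled. A general cation effect should survive that mutation and be largely reproduced by magnesium and salt. Magnesium alone would not settle the matter, since calcium binds lipids more strongly, so the mutant is needed.

The result would show that calcium addition enables exchange in this buffer, with a substantial risk that the EF-hands are uninvolved. Hold the screen. Commission one titration, from zero through micromolar to 1 mM free calcium, comparing wild type with a calcium-binding-deficient EF-hand 2 mutant, in buffer containing 100 mM KCl and 1 mM free magnesium. Only low-calcium activation that is lost in a transport-competent mutant would justify screening.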